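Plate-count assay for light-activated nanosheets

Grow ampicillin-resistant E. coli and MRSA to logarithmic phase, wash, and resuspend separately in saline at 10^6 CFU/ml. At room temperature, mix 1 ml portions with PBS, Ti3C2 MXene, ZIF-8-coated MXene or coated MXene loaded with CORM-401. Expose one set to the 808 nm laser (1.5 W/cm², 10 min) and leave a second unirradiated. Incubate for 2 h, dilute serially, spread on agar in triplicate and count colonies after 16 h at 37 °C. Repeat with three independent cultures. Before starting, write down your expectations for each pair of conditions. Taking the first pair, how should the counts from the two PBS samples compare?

Let's look at what can absorb the light in the PBS samples. We have water, salts and a dilute suspension of bacteria. The exposure is 1.5 W/cm² for 600 seconds, or 900 J/cm², which is large enough that we should ask whether the laser alone could kill cells and inflate the effect credited to the nanosheets.

We can take heating first. Water absorbs only about 2% of 808 nm light per centimetre. If we picture our millilitre as a one-centimetre cube, it takes up roughly 18 J, enough to warm it by about 4 °C with no heat loss at all. The vessel and beam geometry could shift that somewhat, but we start at room temperature and would need to approach 50 °C or more for appreciable killing in ten minutes. That requires a rise of some 25 to 30 °C, far beyond our rough estimate.

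What about direct light damage? These photons carry too little energy to damage DNA directly, and the bacterial porphyrins and flavins that make blue light harmful barely absorb at 808 nm. Near-infrared light can injure bacteria in optical traps, but those intensities are many orders of magnitude above ours. Neither E. coli nor MRSA has a strong absorber at this wavelength, so we expect little photochemical killing. Both samples then spend the same two hours without nutrients, so any small drift in viability is shared.

We should therefore write down that the irradiated and unirradiated PBS samples will give essentially the same counts for each organism, within ordinary plating scatter. Both should remain near 10^6 CFU/ml, adjusted for the volume of PBS added. This pair is our laser-only control, and its agreement will let us attribute extra killing under irradiation in the other pairs to light acting on the nanosheets.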